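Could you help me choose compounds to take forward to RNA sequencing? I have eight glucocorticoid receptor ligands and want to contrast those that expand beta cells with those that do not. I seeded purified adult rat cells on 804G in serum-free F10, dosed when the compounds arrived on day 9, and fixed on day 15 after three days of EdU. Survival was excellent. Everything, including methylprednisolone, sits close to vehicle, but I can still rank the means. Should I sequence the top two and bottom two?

Hold off on sequencing, because that ranking may be noise. Such cultures can lose their proliferative response to glucocorticoids within six days of seeding despite excellent survival. Your flat methylprednisolone wells fit that explanation, and your bottom two ligands could be active. Record all eight as inconclusive after a day 9 start.

1. With the compounds already in hand, seed fresh cells. Take a baseline live count and begin dosing on day 1, or by day 3 at worst. This change matters most.
2. Include vehicle and 1 µM methylprednisolone, and feed with fresh compound every three days.
3. Keep your day 15 endpoint, labeling from day 12. Uninterrupted early treatment will still be recruiting cells then.
4. Count whole parallel wells with Hoechst and propidium iodide, dividing live counts by both baseline and vehicle. Expect roughly half again as many cells with methylprednisolone. Labeling alone does not prove expansion.
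5. Since the window has little independent support, also run methylprednisolone on days 1–7 and 9–15, each with a final 72-hour pulse and matching vehicle.

Once the positive control works, choose your contrast from ligands that reproducibly raise both labeling and counts and those that raise neither.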